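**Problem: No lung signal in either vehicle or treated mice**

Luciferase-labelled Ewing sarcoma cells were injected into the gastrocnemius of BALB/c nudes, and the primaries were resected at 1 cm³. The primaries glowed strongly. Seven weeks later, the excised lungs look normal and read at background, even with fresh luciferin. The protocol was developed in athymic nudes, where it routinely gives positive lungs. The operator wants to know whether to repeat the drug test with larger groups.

**Likely cause:** Metastases can be similarly frequent in this strain but too small to image. Roughly half the controls may have them. Larger groups will not make them visible.

**Remedy:** Fix every lung and examine evenly spaced hematoxylin and eosin sections. Compare the arms by histological incidence, since imaging may have hidden a drug effect. Score and power any repeat on histology from the outset.

**Check:** Evidence is limited and laboratories report mixed results, so confirm that your own dark control lungs contain deposits before accepting this explanation.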